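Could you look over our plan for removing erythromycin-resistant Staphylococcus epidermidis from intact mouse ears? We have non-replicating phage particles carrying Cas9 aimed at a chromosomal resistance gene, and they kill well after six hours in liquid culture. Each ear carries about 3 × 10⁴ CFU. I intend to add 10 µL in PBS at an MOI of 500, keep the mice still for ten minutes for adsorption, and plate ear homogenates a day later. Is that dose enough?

I would change the vehicle before worrying about dose. Your drop will dry in roughly 15 minutes. Adsorption may be finished by then, but the cells still have to express Cas9 and its guide, and they probably need to stay hydrated to do so. You could see no killing even at that MOI.

Put your 1.5 × 10⁷ particles (10 µL at 1.5 × 10⁹ per mL) into about 40 µL of sterile hydrogel without antimicrobials, having checked that it harms neither particles nor bacteria. Spread it fresh over the colonized area under anesthesia, leave it wet, and recover each mouse alone without loose bedding.

Check beforehand that the ears remain moist for your six hours. Otherwise, increase the gel or add a non-absorbent dressing for all groups, and harvest bacteria from the dressing too.

Include gel-only and non-targeting gel controls, and report non-targeting minus targeting mean log₁₀ CFU. The evidence is slim and comes from S. aureus with a temperate phage, so run both particle types in PBS as well to learn whether gel helps yours.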